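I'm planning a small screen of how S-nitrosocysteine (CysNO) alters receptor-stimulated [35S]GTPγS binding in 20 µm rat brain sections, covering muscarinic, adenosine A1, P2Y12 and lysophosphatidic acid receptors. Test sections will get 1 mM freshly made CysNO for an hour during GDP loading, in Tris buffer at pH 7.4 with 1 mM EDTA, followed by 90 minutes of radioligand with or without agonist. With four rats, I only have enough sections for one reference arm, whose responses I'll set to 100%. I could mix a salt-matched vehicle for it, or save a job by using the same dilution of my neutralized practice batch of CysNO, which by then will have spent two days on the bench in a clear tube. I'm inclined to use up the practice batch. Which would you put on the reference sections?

The practice batch is tempting because it matches the salts and supplies the breakdown products, so we might hope that the only difference between arms would be intact CysNO. Since every result will be divided by this reference, though, we need it to be inactive.

Will the CysNO have gone? Getting from 1 mM to 10 µM in 48 hours takes nearly seven half-lives, so the half-life must be about seven hours or less. In light, at neutral pH and with trace copper, it is usually shorter than that. A chelator in the stock could slow things considerably, but the EDTA in the incubation buffer has no bearing on what happens on the bench. Residual donor is probably a minor worry.

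What it becomes matters more. We expect mainly cystine and nitrite, with some nitrate. Nitrite is a poor nitrosating agent at pH 7.4, and an extra millimolar of salt is trivial beside the typical 100 mM NaCl in this assay. However, 1 mM CysNO can yield 0.5 mM cystine, a disulfide that can exchange with protein thiols, the very groups we are trying to modify. If we assume a section holds 0.2 mg of protein at 100 nmol of thiol per mg, that is 20 nmol of thiol against up to 500 nmol of cystine in each millilitre. Exchange is slow, but even an assumed rate constant of 1 per molar per second would modify most exposed thiols within the hour. Some cystine may precipitate from the stock, which would make the dose uncertain without making it zero. P2Y12, which is sensitive to thiol reagents, is a plausible casualty.

Wouldn't that cancel between arms? Only if the fresh solution decomposed equally, and EDTA should keep much of it intact. The reference could therefore receive more cystine than the test sections, hiding a real inhibition or creating an apparent enhancement, differently for each receptor. We don't know that it would, but with one reference arm we could never tell.

I would confidently use the salt-matched vehicle, with the same buffer, EDTA and final pH. Decomposed CysNO belongs in a follow-up of any hits, alongside vehicle.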